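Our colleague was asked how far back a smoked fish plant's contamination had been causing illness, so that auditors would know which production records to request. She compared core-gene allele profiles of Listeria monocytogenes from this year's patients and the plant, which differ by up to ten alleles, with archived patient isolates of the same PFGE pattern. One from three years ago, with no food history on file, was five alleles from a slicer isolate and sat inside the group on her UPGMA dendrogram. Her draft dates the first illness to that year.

The old isolate is closer to the slicer isolate than some accepted members are to each other, and the whole three-year extension rests on that closeness. Yet one lineage can reach several unconnected producers, so an unrelated patient's isolate could be just as near. UPGMA adds little assurance, because it assumes equal evolutionary rates and can join a close outsider before a divergent member. The date should wait until she has established clade membership, as follows.

1. She should include plenty of fish and plant isolates, to distinguish shared variants from individual ones. She also needs known unrelated PFGE matches and an outgroup, such as the same sequence type with another pattern.

2. She should combine assembly-based and assembly-free allele calls, ignoring missing loci pairwise. Assembly-based calls alone can serve, but assembly-free core calls alone can misplace an outsider even with a suitable tree.

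3. Most importantly, she should replace UPGMA with neighbor joining, which allows unequal rates, and root on the outgroup. The old isolate counts provisionally only if it falls within the clade of plant isolates and linked patients. Distances should accompany the tree. A minimum spanning tree cannot be relied on to settle this.

4. She must confirm with whole-genome MLST, SNPs or both. For SNPs, she should map to a close, preferably closed genome, filter variants occurring three or more within 1,000 bases, build a bootstrapped maximum likelihood tree, and recount without the outgroup.

5. Evidence that neighbor joining resolves such cases is limited, so she should check that the known unrelated isolates fall outside, list the variants separating each excluded isolate from all members, and inspect reads where methods disagree.

If the old isolate falls outside, it gives no basis for the earlier date. If it stays inside, she should seek exposure and distribution records before calling it the first case.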